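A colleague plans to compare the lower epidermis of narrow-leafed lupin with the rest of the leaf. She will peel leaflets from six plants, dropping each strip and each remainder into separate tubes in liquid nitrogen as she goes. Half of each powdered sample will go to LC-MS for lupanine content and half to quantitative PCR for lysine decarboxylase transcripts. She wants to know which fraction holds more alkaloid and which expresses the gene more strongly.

Peeling first becomes a concern when the strips are then incubated. In the high-alkaloid cultivar for which this is known, lower epidermis loses almost its entire alkaloid content within six hours in B5 feeding medium, for reasons still unresolved. A tracer assay on such strips can make active tissue seem idle.

Her strips go directly into liquid nitrogen. They spend no time in medium, so that loss has no opportunity to occur, whatever drives it. Their alkaloids and transcripts will represent the tissue at harvest, which is exactly what she is asking about. There is no need for petiole feeding or a retention test.

She should keep the samples frozen through grinding, express lupanine relative to tissue mass, and normalize transcripts to reference genes that are stable across both fractions. Each peel should be compared with the remainder from the same plant, bearing in mind that the remainder still carries the upper epidermis. The plan suits both measurements, and she should go ahead as written.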